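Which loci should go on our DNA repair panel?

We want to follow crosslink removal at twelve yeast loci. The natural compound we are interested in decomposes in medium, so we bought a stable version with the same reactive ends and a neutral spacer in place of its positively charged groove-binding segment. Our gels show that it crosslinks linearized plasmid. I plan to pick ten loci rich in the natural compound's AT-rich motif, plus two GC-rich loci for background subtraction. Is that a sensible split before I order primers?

Hold the order, because your background loci could carry the most damage. The charged segment may both attract the parent to AT-rich DNA and keep it away from guanine amino groups. Losing both effects can invert the preference, even with the reactive ends intact. A plasmid offers so many sites that your gel would look fine either way.

First make matched short duplexes, each with one candidate site, carrying single and double GC substitutions at central, reacting and flanking positions. Treat them with the stable version and with fresh parent in the same buffer, keeping each compound below saturation on its best substrate. From a denaturing gel, calculate crosslinked/(crosslinked + uncrosslinked), and rank the duplexes separately for each compound. Locate the modified bases by heat depurination, piperidine cleavage and fragment analysis, and check the intact product's added mass.

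Then choose target and background loci from the measured preference. Reversal has only limited evidence behind it, so your plan may survive. If the rankings or reaction sites differ, though, your repair map cannot be attributed to the natural compound.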